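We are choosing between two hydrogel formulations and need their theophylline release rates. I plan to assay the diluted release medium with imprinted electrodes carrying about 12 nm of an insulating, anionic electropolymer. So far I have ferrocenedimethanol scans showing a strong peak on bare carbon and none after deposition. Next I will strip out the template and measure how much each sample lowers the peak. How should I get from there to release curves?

First check that the stripped film still holds back your probe, trying ferricyanide ahead of ferrocenedimethanol. Look for a peak that returns only partway to its bare height. Your scans cannot establish this, because stripping can make the layer so permeable to ferrocenedimethanol that theophylline binding hardly registers. Both gels would then seem to release little. Experience across polymers is scant, so compare each probe's fractional peak loss after a known dose on imprinted and non-imprinted films. Calibrate the probe with the strongest response above control, then convert sample concentrations to cumulative release.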